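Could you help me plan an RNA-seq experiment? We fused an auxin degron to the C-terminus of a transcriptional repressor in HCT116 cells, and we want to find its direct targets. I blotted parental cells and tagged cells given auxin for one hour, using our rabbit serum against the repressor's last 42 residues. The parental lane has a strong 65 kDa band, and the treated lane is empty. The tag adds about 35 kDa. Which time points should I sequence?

The usual approach would be to take one hour as the time of complete depletion and schedule harvests from there, but your blot could look the same if nothing had been degraded. A serum against a short tail may be dominated by an epitope that needs the free terminal carboxyl group. Fusion removes that group, so all detectable binding can vanish although every residue remains. Boiling in SDS cannot restore it. The evidence for this failure is thin and the mechanism unproven, so test your serum before choosing times.

1. Obtain an antibody against a region far from the tag. An anti-tag antibody will serve, although it cannot exclude leftover untagged repressor.
2. Prepare parental and tagged cells, each with and without auxin. Untreated tagged cells are the crucial sample you lack.
3. Probe duplicate blots with the new antibody and your serum. Require a band near 100 kDa in untreated tagged cells before interpreting any loss.
4. If both reagents show it, either can measure depletion. If only the new one does, keep the serum solely to look for native protein at 65 kDa. If neither does, expression is unconfirmed and sequencing should wait.
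5. Run an auxin time course with an antibody that passed. Using loading-normalised signals in the linear range, calculate depletion as 1 − (signal with auxin / signal without auxin). Dilute untreated tagged lysate to find your detection limit, because parental dilutions only test recognition of native protein.
6. Inspect smaller bands, since cleavage could free a working domain from the degron. Fragments shifted relative to their parental counterparts still carry the tagged end.

Then place your first harvest at the earliest time the fusion is substantially depleted, and add others over the next few hours to help separate early responses from secondary ones. Include untreated tagged cells and auxin-treated parental cells. If the fusion never falls, fix the degron system before paying for libraries.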